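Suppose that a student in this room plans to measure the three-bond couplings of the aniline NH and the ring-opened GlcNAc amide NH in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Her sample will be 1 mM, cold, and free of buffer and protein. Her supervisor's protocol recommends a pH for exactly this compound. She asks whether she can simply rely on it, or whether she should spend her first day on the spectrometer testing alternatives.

If the protocol says pH 9.4 and 5 °C, she can rely on it. For this molecule at this temperature, 9.4 is the best pH between 2 and 11 for restraints that involve both linker protons.

Many of you will want to correct that number. You have learned that amides disappear above pH 9, so you would choose 6, or perhaps 8. But this amide is readable at 9.4, and your correction would move her away from the best conditions for the pair. The explanation is unsettled, but she doesn't need one to use the result. She would need a pH comparison if she changed the sugar or label, warmed the sample, or added buffer or protein, and she is doing none of those things.

Should she later merge her couplings with data from pH 6, she should overlay the carbon-bound proton signals to confirm that they match, as they do for this compound. For now, she skips the survey, dissolves the sugar in 95% H2O/5% D2O at pH 9.4, and reads her couplings from a 1D spectrum at 5 °C.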